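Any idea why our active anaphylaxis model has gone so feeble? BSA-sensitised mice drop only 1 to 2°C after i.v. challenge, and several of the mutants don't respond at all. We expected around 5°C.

My best bet is weak sensitisation, since BSA is a modest immunogen. Measure anti-BSA IgG1 and IgE before challenge to separate these possibilities:

1. Low titres throughout suggest poor priming. Try 50 to 100 µg in fresh, well-mixed alum, boost on day 14 and challenge around day 28, or switch to ovalbumin.
2. Good titres suggest an inadequate challenge. IgG-mediated anaphylaxis needs plenty of antigen, so pilot 0.1 to 1 mg with humane endpoints, and exclude missed injections.
3. Visibly sick mice with little cooling suggest a measurement problem. Minimise prewarming and read rectal temperatures every five minutes at 20 to 22°C.

The mutants may be resistant or may simply make less antibody. Passive sensitisation with anti-DNP IgE or pooled wild-type immune serum will tell you which.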